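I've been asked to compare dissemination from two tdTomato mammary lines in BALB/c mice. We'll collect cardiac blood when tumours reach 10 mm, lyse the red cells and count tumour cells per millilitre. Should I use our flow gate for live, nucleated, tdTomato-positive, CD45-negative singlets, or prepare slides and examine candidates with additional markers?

I would be identifying cells by a protein that has had weeks to leave them. Such a label misleads when another cell collects it and also passes the gate.

That happens in the draining nodes of immunocompetent mice. Follicular dendritic cells hoard tumour-derived tdTomato and lack CD45, so they get counted as metastases. For nodes, I'd need CD21/35 and IgD staining to exclude their networks.

But my sample is blood, and those cells are anchored in lymphoid follicles. Circulating phagocytes that have eaten tumour material carry CD45, while platelets have no nucleus, so the gate already rejects both.

Flow it is. I'll keep the matched tumour size, add counting beads and report gated cells per millilitre, without follicular stains.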